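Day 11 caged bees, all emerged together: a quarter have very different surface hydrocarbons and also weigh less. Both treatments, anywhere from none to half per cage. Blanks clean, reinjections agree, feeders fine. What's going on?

Your light bees have most likely become precocious forager-like workers, which are leaner and chemically distinct. Bees of the same age mature at different rates, and some switch by about day 8, even in dark cages. Their share varies widely between cages. Ovary activation is also common in queenless cages and changes hydrocarbons, but doesn't readily explain lower weight.

Run nurses and returning pollen foragers from the source hives, and see whether your odd profiles cluster with the foragers. Then compare about ten of each type, matched by cage. Shrunken hypopharyngeal glands, little abdominal fat and low vitellogenin would support forager physiology, while developed oocytes would indicate reproduction. Weigh them without guts, since retained food and faeces distort weight. If neither fits, check Nosema and deformed wing virus.

Keep these bees in the analysis, and compare their proportion between treatments with cage as the replicate. Report results with and without adjusting for state, since chance imbalance can mimic or hide a treatment effect. Next time, try queen pheromone strips, which restrain both changes.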